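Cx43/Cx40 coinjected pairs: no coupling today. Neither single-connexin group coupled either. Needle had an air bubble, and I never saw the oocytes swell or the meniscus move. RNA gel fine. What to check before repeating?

The RNA almost certainly never went in. An air bubble compresses and absorbs the injection stroke, which fits the motionless meniscus and the failure of every group.

Start with a fresh needle. On a displacement injector, backfill completely with mineral oil and check that the seals and collet are snug. On a pressure injector, check for leaks and a blocked tip. Spin the RNA for a couple of minutes before loading, and keep the tip submerged while filling. Then expel a test drop under oil: 50 nl is about 0.46 mm across. Watch for slight swelling with each injection, and repeat the drop test every ten or so oocytes.

If the spare oocytes are still healthy, you can reinject them, including the Cx38 antisense if it went through the same needle. Record Cx43/Cx43 pairs first as your positive control, with antisense-only pairs for background. Should those Cx43 pairs fail despite confirmed delivery, check that the vitelline membranes are fully removed and the cells have sat in firm contact overnight.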